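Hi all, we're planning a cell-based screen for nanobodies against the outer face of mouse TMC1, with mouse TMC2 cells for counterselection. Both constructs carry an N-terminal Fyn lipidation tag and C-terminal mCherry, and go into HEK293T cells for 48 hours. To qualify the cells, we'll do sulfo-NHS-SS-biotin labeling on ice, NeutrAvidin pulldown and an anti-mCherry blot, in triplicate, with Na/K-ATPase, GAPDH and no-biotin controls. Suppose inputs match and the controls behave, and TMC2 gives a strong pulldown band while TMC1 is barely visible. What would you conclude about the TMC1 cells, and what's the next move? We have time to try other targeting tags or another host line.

A pulldown band reflects both how much protein reaches the surface and how readily it is labeled there. Sulfo-NHS-SS-biotin needs accessible primary amines, which here means lysines on extracellular loops, since the lipidated N-terminus is cytoplasmic. TMC1 and TMC2 differ in loop sequence, and folding or glycans may shield their lysines differently.

Had TMC1 given a strong band, the competing explanations would have been labeling inside damaged cells or sticking to the resin. Clean GAPDH and no-biotin controls argue against both, so the strong TMC2 band is reasonable evidence of surface exposure.

The faint TMC1 band is less informative. Matched inputs exclude poor expression and failed mCherry detection, Na/K-ATPase excludes a general labeling failure, and triplicates make a handling accident unlikely. Intracellular retention remains quite plausible, because TMC proteins tend to stay in the endoplasmic reticulum of cultured cells and a lipid anchor does not guarantee export. However, TMC1 sitting at the surface with few reactive lysines would give exactly the same blot, with every control behaving. Those cells could be perfectly useful for screening, since nanobodies do not need free amines to bind.

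Changing tags or hosts and repeating this assay therefore risks rejecting one usable preparation after another. Counting loop lysines would not establish their accessibility, and mCherry at the cell edge could be reticulum lying just beneath the membrane.

The TMC1 cells should be regarded as unresolved, and the next move is a surface measurement independent of lysines. Insert a small HA epitope into a predicted extracellular loop, trying two positions because an insertion may be hidden or disturb trafficking, and make the equivalent TMC2 constructs as positive controls. Stain live, unpermeabilized cells and read viable, mCherry-positive cells by flow cytometry. If TMC1 stains clearly, keep the Fyn tag and HEK293T cells and screen with the original construct. If it stays negative at both positions while TMC2 stains, poor delivery becomes the likely explanation, and the time is well spent on other targeting tags.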